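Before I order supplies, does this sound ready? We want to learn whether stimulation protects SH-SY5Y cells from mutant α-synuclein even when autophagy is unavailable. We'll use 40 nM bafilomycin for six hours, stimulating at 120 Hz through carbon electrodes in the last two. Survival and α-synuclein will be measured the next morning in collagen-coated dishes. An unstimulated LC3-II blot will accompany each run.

Not quite. You want to show that a rescue works despite a defect, while checking the defect only in samples that receive no rescue. In any such design, a treatment that lessens the imposed defect can pass for one that works around it.

Your defect is the bafilomycin block, and your rescue is known to interfere with its signs. Stimulation can return LC3-II almost to vehicle levels with the drug still present. The mechanism is unknown, and the evidence comes from one laboratory. Still, better survival or lower α-synuclein could lead you to announce a benefit that needs no autophagy, when autophagy may have been available after all.

Your accompanying blot has to include stimulated cells. Set up sister dishes of the α-synuclein line in four groups: vehicle with sham, vehicle with stimulation, bafilomycin with sham, and bafilomycin with stimulation. Keep the drug in for the full six hours, and harvest these dishes when the stimulator switches off. By morning, markers could have built up again. Measure α-synuclein in those lysates too, as its decrease can be gone within a day.

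Check that bafilomycin raises normalised LC3-II under sham, then see whether that increase survives stimulation. If most of it disappears, you can report any protection that you find, but you cannot call it, or the protein loss, independent of autophagy.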